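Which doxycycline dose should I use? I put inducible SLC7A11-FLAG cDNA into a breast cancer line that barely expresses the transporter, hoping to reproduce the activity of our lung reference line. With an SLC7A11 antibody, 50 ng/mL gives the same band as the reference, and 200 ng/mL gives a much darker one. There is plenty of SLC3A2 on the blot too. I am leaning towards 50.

Best answer: You will probably need more. Exogenous SLC7A11 tends to move less cystine than an equal amount of endogenous protein. The suspected cause is competition for SLC3A2, needed for surface delivery, and your plentiful SLC3A2 may already be serving other transporters. Run a linear-range [14C]cystine assay across doses, alongside parental and reference cells, all unstressed. Use the dose whose background-corrected counts per cell equal the reference's, even if that lane looks overdone. Experience is limited to a few tagged lines, so no standard multiplier can replace this measurement.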